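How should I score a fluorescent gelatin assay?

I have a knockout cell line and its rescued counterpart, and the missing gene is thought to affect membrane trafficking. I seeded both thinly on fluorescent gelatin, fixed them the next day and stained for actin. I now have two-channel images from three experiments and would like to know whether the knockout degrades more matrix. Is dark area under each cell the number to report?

Best answer: That number leaves out degradation by protease released on vesicles, which can change much more than degradation under cells. Pooling everything per cell also misleads, because it dilutes the larger change.

Make a filled mask from the actin channel, count dark spots blind, and label each as inside or outside it. For each experiment, report the percentage of cells with underlying spots, inside spots per degrading cell, and outside spots divided by cell-free area (field area minus mask area). Keep density and incubation time equal, since that last figure does not correct for how many cells are secreting. If outside spots do not exceed those on a coverslip incubated without cells, the under-cell figures are enough.

Moving cells also leave holes behind, so track both lines live on the same gelatin. If the line with more outside spots is no faster, extra travel is an unlikely cause, although more active cells could still leave more footprints. Before claiming secretion, look for the protease in pelleted vesicles, then deplete it and score again.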